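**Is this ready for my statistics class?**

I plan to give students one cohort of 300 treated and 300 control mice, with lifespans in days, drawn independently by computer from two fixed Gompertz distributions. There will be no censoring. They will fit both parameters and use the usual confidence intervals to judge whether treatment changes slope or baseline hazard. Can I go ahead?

**Best answer**

Yes, although a lone cohort would normally make me hesitate. Intervals computed within one experiment become too narrow when something influential differs between experiments. With living mice, the split between slope and baseline can shift sharply despite a repeatable hazard ratio, so classification needs independent replication.

Your generator has no such hidden ingredient. Its parameters are fixed, its model is correct, and its draws are independent. Another cohort would differ only by sampling error, which the intervals already describe.

Have the students fit both arms, with treatment affecting rate and shape, and read the 95% intervals as usual. Each should cover its true value about nineteen times in twenty.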